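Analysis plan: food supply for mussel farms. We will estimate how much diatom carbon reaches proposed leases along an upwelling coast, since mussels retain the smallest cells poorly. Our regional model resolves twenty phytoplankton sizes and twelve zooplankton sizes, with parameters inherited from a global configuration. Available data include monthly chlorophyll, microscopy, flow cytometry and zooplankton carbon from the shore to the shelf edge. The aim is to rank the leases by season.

We will settle the low-prey grazing refuge before any other tuning. Matching chlorophyll alone could misrank the leases, because a refuge common to all grazers can overprotect tiny cells and make diatoms the rarest group while the total looks right.

1. Each zooplankton class will receive a threshold T = a·V^0.27 mmol C/m³, with V its volume in µm³ and a = 0.012. Small grazers will then keep feeding at concentrations where large ones stop.
2. We will sum its prey, weighted by size preference, as F and take X = max(F − T, 0).
3. Specific ingestion, divided among prey, will be gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C.
4. Otherwise identical runs will use a = 0.025, which favors larger plankton, and a common threshold as a control.
5. We will select a using cross-shelf group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio.

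Support for this scaling is limited, and the largest diatoms may not persist. We will flag leases where microscopy shows that those cells matter.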